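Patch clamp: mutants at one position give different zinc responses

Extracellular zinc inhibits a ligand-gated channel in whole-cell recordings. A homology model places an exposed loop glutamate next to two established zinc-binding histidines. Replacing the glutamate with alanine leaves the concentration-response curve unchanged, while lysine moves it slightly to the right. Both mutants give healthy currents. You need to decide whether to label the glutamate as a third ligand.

Most people first reach for the lysine shift as confirmation. However, an added positive charge can weaken inhibition from a distance. A modest cysteine effect would settle nothing either, since cysteine can form a new contact.

Give the unchanged alanine curve more weight. Record the side chain as unnecessary for inhibition and the contact as doubtful, though some sites tolerate losing a ligand. Recheck the modelled loop, record from mutants of other candidates, and seek a zinc-bound structure before labelling anything. Findings vary between laboratories, so make these checks on your own channel.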